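Dear student,

A virologist would naturally assume that untreated particles in the refrigerator remain native. But the surface protein F of respiratory syncytial virus spontaneously refolds, losing most of its original shape within days, while an antibody to total F still detects it. Anything that changes unprompted can remain present long after it has stopped being what you collected.

Now consider your plan.

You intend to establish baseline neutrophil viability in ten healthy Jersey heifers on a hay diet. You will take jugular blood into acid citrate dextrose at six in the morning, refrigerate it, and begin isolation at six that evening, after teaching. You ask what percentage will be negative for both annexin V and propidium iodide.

Your cells also have time to change unprompted, in their case by apoptosis. Counting cells that exclude dye resembles measuring total F, since early apoptotic cells still pass. Annexin V exposes the change, and your baseline will make healthy heifers look abnormal.

Expect a third or more of the cells to be apoptotic, and most preparations to miss 80% viability, against roughly 90% in fresh blood. Chilling does not keep bovine neutrophils through a working day, and EDTA does no better. The virologist can fix a fresh sample, but you need living cells. Move the bleeding to a free morning, and start isolation within three hours of the first heifer, including packing and travel. That is a working limit, but by six hours many preparations already fall short.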